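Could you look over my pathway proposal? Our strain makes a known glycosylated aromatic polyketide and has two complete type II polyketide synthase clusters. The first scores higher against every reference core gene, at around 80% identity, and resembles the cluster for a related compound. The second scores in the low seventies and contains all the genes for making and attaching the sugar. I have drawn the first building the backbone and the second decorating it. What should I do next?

Redraw it with the second cluster provisionally making the whole molecule. It already encodes both backbone and sugar machinery. Core similarity mostly reflects ancestry, so a true producer can rank lower on every gene and miss the database match to a related compound. Add a partner cluster only if a necessary function is absent or experiments require one.

Evidence for this approach is sparse and results differ between labs, so verify it. Compare both clusters' expression in producing and nonproducing cultures, inactivate the ketosynthase that tracks production, and confirm that the product vanishes and returns with complementation.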